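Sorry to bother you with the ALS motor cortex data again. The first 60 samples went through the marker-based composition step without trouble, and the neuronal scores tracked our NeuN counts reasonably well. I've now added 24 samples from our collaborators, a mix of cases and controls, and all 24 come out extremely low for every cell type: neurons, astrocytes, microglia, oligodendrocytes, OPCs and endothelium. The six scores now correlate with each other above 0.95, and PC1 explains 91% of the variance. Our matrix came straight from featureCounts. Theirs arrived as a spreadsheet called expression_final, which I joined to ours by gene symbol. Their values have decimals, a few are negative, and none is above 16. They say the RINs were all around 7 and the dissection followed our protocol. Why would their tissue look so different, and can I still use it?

Their tissue is probably fine, and you should be able to use it. Decimals, a few negatives and a maximum of 16 mean their values are almost certainly log transformed, probably log2 CPM, while yours are raw counts running into the thousands. Every marker therefore looks low in their samples, and all six scores and PC1 are simply measuring which file a sample came from. Per-sample boxplots of the joined matrix will confirm this in a minute.

The best fix is to ask for their FASTQ files and run them through your pipeline, with the same genome and annotation. Check the strandedness setting for their libraries, and ask whether they used poly(A) selection or ribosomal depletion. Their raw counts are the next best option. Join by Ensembl ID, because symbols change between annotations and spreadsheets can turn some into dates. Then filter and normalise all 84 together, transform to log CPM or vst, and rerun the scores.

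If the spreadsheet is all you can get, find out exactly how it was made, including whether any covariates were regressed out. Don't back-transform it for DESeq2, because that won't reliably recover counts. Instead, score composition within each cohort, analyse theirs with limma-trend and yours with limma-voom, and meta-analyse the ALS effects. You can score their 24 alone today as a quick check that the cell types separate sensibly.

Even with matched processing, expect some difference between sites, so include site in any combined model. Because they sent both cases and controls, you can separate it from diagnosis. You'll know the repair has worked when the six scores stop moving in lockstep, the cohorts broadly overlap, and the neuronal scores in your original 60 still track NeuN.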